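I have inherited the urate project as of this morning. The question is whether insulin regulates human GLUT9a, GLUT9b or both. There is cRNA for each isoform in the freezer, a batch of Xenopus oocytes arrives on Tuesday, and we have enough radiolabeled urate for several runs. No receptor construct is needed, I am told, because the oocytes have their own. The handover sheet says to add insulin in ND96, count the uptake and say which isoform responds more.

Everything depends on the oocyte's own receptor, so I need to change that buffer. Even ND96's 2 mM K⁺ can hide a severalfold response, and I could end up naming the wrong isoform.

I'll express in ND96, then rinse into 98 mM NaCl, 1.8 mM CaCl₂, 1 mM MgCl₂ and 5 mM HEPES, pH 7.4. Both the 30-minute insulin treatment (50 nM to 1 μM) and the 60-minute uptake will be K⁺-free, at 25°C. I must check that stimulated uptake stays linear. ND96 runs alongside, and each buffer gets untreated and water-injected oocytes.

What counts as responding more? Removing K⁺ may lift one baseline more than the other, making an equal gain look like a smaller fold change. From background-subtracted basal uptake B and stimulated uptake S, I'll report both S/B and S − B, naming the buffer.

Before believing a negative, I want to see phospho-Akt rise. A positive should nearly vanish with 50 μM LY294002, judged against inhibitor alone. This medium is unphysiological, so I can claim only a capacity to respond.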